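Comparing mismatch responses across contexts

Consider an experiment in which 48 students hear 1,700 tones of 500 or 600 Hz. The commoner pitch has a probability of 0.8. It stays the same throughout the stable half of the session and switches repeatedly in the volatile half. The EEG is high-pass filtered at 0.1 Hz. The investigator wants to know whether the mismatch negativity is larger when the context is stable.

For this comparison, require only two identical preceding tones. In both halves, label pitch changes after at least two identical tones as deviants, and use the third tone of each run as the standard.

The reason is precision. Among N independent tones with probabilities p and q, a minimum run of k yields about N(pᵏq + qᵏp) deviants. The customary five leaves about 55 per half here, whereas two leaves about 135, reducing measurement error by roughly a third. Fifty-five trials readily reveal the mismatch itself. Its change between contexts, however, is smaller and has about twice the error, and gentle filtering leaves drift in the trials. A convincing mismatch can therefore accompany a falsely negative interaction.

Prespecify two as primary, include central electrodes near 200 ms, and repeat with five. A similar estimate with a wider confidence interval suggests that the stricter rule lacks power. Match preceding run lengths across halves to check for local repetition effects. The supporting evidence is limited to one paradigm in young men, so two should not be assumed optimal.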